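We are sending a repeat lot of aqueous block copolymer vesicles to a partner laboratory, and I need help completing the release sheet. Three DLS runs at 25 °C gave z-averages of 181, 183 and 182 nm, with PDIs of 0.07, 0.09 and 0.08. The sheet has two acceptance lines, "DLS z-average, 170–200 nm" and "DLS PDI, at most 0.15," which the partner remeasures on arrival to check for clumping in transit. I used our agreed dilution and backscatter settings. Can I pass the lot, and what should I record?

Both acceptance lines are written in terms of the DLS readings themselves, and their purpose is to detect clumping. Your measurement answers that question directly.

PDI causes trouble when someone converts it into a true size spread, or uses a small difference to declare one formulation more uniform. Those claims need electron microscopy and X-ray scattering, because DLS emphasizes large objects and cannot distinguish morphologies. Your sheet makes no such claim, and sensitivity to large objects is just what a shipping check needs. Follow the ordinary release procedure.

1. Confirm that the files show the agreed temperature, angle and dilution, and the correct viscosity and refractive index for the dispersant.

2. Review the three correlation curves as you normally would. They should overlap and decay smoothly to a flat baseline, with steady count rates. Repeat a run only for a documented fault, such as a bubble.

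3. Average the cumulants results. Your z-average is 182 nm with a standard deviation of 1 nm, and your PDI is 0.08 with a standard deviation of 0.01. Label those deviations as repeatability between runs.

4. Compare the results with the limits. Every run lies within 170–200 nm and below 0.15, so the lot passes, provided the routine checks above are in order.

5. Enter: "DLS z-average 182 nm; DLS PDI 0.08; mean of three runs at 25 °C; conforms to specification." Add the lot number, date, instrument, angle, diluent and concentration.

6. Send your sample preparation details so that the partner can match them. Ask them not to add filtration or sonication, which could remove the clumps they are looking for.

7. Keep an aliquot under the recommended storage conditions. If their readings exceed the limits, remeasure it to help distinguish transport damage from ordinary aging.

You can then sign the sheet and ship without further characterization.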